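Anyone who cultures cells would assume that fresh medium with a little solvent is a neutral control. Yet in Chlamydia-infected cells, refeeding partly suppresses the histone methylation that infection causes, possibly by restoring cofactors for demethylases. A drug expected to lower those marks now has less room to act.

Or take a fungal gene engineered to be off in mouse lung and on in brain. The brain looks like the healthy reference, but the fungus can do poorly there too, probably from making too much of the protein. The lung defect then seems milder. Twice, the yardstick has absorbed some of the effect.

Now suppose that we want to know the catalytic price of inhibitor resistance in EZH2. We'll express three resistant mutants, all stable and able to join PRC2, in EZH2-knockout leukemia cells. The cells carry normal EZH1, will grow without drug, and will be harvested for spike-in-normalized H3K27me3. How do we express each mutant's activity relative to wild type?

Ask what our reference cells are doing while we assume they do nothing, because anything they contribute gets deducted from the answer. Empty vector is our refed well, our mouse brain. It holds on to extra methylation, so mutants measured against it look feebler, and resistance looks costlier than it is.

The likely source, on correlative evidence from one line, is EZH1. It accumulates after knockout and declines when you restore EZH2, with or without catalytic activity. Untouched cells help in the refeeding case, but ours would contain working EZH2 and cannot supply a zero. So rescue with dead Y731F, match its expression, confirm its assembly, and call that 0%. Then, in each replicate, divide the mutant's gain over Y731F by wild type's gain over Y731F.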